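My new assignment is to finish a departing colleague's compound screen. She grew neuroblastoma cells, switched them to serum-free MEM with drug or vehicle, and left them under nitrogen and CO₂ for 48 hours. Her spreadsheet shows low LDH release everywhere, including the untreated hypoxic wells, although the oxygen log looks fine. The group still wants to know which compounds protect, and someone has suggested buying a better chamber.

Before we buy anything, I should put the serum back. Her cells had glucose, and without serum they probably slowed protein synthesis enough for glycolysis to cover their ATP needs. That could erase nearly all the damage, so her plates cannot tell me what protects.

This is only a hypothesis for our cells. It derives from one line, and experience elsewhere is inconsistent, with some glioma and lung cancer cells dying more readily in hypoxia when serum drops. I'll compare 0% and 10% serum under nitrogen and air, sampling on days one, two and three, and pick a point with unmistakable but partial injury.

For the rerun, I'll give unstarved cells complete medium deoxygenated for about 15 hours in 95% N₂/5% CO₂. Serum's own LDH just needs a cell-free blank. I'll report 100 × (sample − blank)/(maximum − blank), lysing separate wells with Triton for each condition's maximum.

I expect ATP per unit protein to be down by about 12 hours, and 5 µg/mL cycloheximide to protect. Any hit will get a translation assay, in case it saves energy the same way.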